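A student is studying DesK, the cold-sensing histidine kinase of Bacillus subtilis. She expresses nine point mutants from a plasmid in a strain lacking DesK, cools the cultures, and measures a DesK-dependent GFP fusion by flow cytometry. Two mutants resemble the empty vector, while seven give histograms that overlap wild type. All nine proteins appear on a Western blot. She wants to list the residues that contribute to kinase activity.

**Question 1. The natural first move is to cross off the seven residues whose mutants look normal. Is that justified?**

No. A weakened kinase may still phosphorylate enough regulator to turn the promoter fully on, and plasmid overexpression may make this easier. Counting more cells only measures that ceiling more precisely, and the blot shows abundance without showing activity. For now, those seven are sufficient for reporter control, with their kinase contribution undetermined.

**Question 2. What experiment would settle it?**

She should measure autophosphorylation directly. She purifies the variants, starting with the seven, along with wild type and a control whose phosphoaccepting histidine is replaced by alanine. DesK has no receiver domain, but a kinase with one would need its accepting aspartate changed to alanine in every construct.

She finds the linear range with a wild-type time course, because slow enzymes can catch up by a late endpoint. She then incubates equal amounts of protein with [γ-32P]ATP, samples within that range, and runs SDS-PAGE. Autoradiography measures label, and Coomassie staining measures protein. In at least three repeats, she plots background-subtracted label per protein against time and calculates:

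Relative activity = mutant slope / wild-type slope.

**Question 3. How should she turn the results into her list?**

She chooses a cutoff outside the variation among wild-type preparations. One half is a reasonable but arbitrary start. Reporting both assays, she calls a residue important if activity falls below the cutoff, adding "masked in vivo" if GFP was normal. It is unimportant under these conditions only if both assays are normal.

A confidence interval spanning the cutoff leaves the call unresolved. So does defective GFP with normal labeling, which calls for tests of phosphotransfer, phosphatase activity and localization. She checks weak variants for aggregation by size-exclusion chromatography. If one works in cells but seems dead in vitro, she should suspect purification damage or an insensitive assay.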